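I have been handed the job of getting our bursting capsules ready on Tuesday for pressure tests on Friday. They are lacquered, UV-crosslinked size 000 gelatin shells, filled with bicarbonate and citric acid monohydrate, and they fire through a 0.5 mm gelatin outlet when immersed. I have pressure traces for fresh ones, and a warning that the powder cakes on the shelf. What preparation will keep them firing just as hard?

My first thought is to dry the acid. But little water gets through the lacquer, so the acid's own water helps drive the reaction. Without it, gas comes slowly, while the wet outlet apparently keeps weakening. I could lose over half my burst pressure.

So I will dry the air and leave the monohydrate alone. Each capsule gets 420 mg of powder, 1.2 parts bicarbonate to one part acid by mass. I will mix, fill and seal with UV-curing glue at 15–19% relative humidity, then heat-seal the foil pouches in that same air. They will stay at room temperature without desiccant, since cold and desiccant both make shells brittle.

I expect similar pressure on Friday, but later firing. If constant timing forces me to dry the acid too, I will need an enteric covering to protect the outlet while pressure builds in gastric fluid.

The evidence for this is modest, so I will record five fresh and five stored capsules, noting lag, slope, burst pressure and where each breaks.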